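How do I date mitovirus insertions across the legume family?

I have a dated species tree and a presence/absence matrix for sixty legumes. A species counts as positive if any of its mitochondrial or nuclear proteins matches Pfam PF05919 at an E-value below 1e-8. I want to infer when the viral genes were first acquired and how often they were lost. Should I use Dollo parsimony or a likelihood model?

Best answer: Rebuild the matrix first, testing whether each hit fits viral polymerases better than reverse transcriptases. PF05919's source alignment has included both, so ordinary plant maturases can pass even strict cutoffs. Either model could then mistake them for an ancient viral insertion.

Construct a phylogeny of that alignment, recognize the groups by their annotated members, and, if both appear, train one profile per group. Keep hits whose viral bit score clearly exceeds their reverse transcriptase score, coding near ties as unknown. Validate the survivors and their host flanks before reconstructing gains and losses.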